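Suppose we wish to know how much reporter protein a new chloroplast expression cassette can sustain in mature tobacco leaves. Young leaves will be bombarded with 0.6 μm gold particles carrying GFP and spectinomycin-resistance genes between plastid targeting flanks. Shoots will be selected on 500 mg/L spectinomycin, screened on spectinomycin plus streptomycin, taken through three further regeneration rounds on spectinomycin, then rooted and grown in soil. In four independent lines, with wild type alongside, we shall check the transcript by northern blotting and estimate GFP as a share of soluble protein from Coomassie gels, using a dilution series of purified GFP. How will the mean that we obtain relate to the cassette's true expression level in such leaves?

My first question is whether these leaves would carry the cassette in essentially all their plastid genomes. Resistance doesn't require that, and a northern blot wouldn't reveal remaining wild-type copies. To lower the mean appreciably, though, those copies would have to remain a substantial fraction. Plastid genomes sort out quickly during regeneration, and three further selective rounds are normally enough in tobacco. The streptomycin screen also removes spontaneous spectinomycin-resistant mutants. Persistent mixtures are therefore unlikely unless the cassette is seriously harmful, which would probably show as pale, sectored or discordant lines.

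Next I ask whether the standard behaves like the sample. Coomassie binding varies between proteins, but comparing GFP with GFP cancels that within the linear range. Leaf extract adds native bands near 27 kDa, which the wild-type lane lets me subtract. That background would matter for a faint band, but little at several percent of soluble protein. The total-protein measurement has its own calibration error, which doesn't cancel, but I would expect roughly tens of percent at most, too little to change the general expression level.

I therefore expect the mean to be a fair estimate of what the cassette sustains in mature leaves under these growth conditions, within the modest precision of gel densitometry and with no substantial downward bias from untransformed genomes. I would sample leaves of matched age and express GFP against measured protein loaded. A Southern blot or uniformly resistant seedlings would document homoplasmy, and I expect either to confirm it.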